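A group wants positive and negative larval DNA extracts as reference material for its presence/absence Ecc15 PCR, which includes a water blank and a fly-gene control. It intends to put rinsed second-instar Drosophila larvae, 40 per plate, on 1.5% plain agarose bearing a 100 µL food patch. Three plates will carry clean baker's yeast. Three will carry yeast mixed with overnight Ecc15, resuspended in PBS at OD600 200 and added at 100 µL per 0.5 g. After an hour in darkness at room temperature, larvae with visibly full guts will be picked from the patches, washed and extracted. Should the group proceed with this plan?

A rinsed larva set down on plain agarose has nothing to eat except the patch, so most should find the yeast and start feeding well within the hour. Some will wander or climb the wall, but with 120 per condition and collection only from the patches, that just costs you a few spares. An hour on moist agarose at room temperature should not dry or starve them.

On the Ecc15 plates, the larva meets a very heavy dose, and it may eventually slow its feeding or leave. That would matter if you were comparing intake or needed equal infections. Here it only has to swallow enough to be detected. A suspension at OD600 200 holds roughly a hundred billion cells per millilitre, so even after mixing with yeast, a nanolitre of food should carry tens of thousands of bacteria. A full gut could partly reflect the previous meal, but a larva picked from that patch is unlikely to have avoided so small a mouthful, and the positive material does not depend on every individual having fed.

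Once swallowed, the bacteria face gut defences, and some will be killed. PCR does not need them alive, though, and an hour is little time to destroy all that template while more is arriving. The larvae will also pass some gut contents during picking and washing, but an ordinary wash followed by extraction should leave plenty. Bacteria that remain stuck to the cuticle would confuse a claim about gut colonization, whereas in a positive reference they simply supply more of the right DNA.

The larvae on clean yeast go through the same handling on separate plates, and bring along yeast and their usual microbes, which is the background a useful negative should contain. In the tube, the fly-gene control will expose failed extraction or serious inhibition, and the water blank covers contaminated reagents. Carryover into the negative extracts would show as a band the first time you used them.

I see nothing along that route that calls for a change. Proceed as planned.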